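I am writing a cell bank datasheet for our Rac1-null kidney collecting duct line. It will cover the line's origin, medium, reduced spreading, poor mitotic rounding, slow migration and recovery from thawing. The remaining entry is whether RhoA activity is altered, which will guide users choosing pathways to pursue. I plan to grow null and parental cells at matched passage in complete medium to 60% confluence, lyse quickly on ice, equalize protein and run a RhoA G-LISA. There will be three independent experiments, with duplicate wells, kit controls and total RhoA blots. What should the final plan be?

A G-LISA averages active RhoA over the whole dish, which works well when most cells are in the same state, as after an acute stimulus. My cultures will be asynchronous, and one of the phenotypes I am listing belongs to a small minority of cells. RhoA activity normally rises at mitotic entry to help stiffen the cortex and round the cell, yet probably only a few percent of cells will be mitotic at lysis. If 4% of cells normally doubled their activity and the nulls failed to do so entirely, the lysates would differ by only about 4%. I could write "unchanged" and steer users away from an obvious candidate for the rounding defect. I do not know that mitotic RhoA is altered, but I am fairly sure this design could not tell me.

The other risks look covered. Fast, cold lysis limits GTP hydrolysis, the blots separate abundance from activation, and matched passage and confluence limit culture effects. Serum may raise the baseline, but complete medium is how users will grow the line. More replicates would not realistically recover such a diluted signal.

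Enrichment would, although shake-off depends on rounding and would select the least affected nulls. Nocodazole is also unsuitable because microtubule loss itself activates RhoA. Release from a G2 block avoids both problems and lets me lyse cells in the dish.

When would the cause of poor rounding have to act, though? Cells begin to round as they enter mitosis, so the fault could already be present in G2, and a sample taken at the mitotic peak might miss it. The two lines may also leave the block at different speeds, so waiting after washout risks comparing different stages. Lysing at the end of the block catches both just before rounding.

In each of the three experiments, I will compare the lines as asynchronous cultures, in G2 after overnight RO-3306, and at G1/S after a double thymidine block, which will show whether any change is specific to one phase. All will be lysed at similar density for G-LISA and total RhoA. Sister wells must show comparable enrichment by DNA content, with little phospho-histone H3 in the G2 samples. The datasheet will give each ratio separately, note that the fractions were drug-arrested, and list activity during mitosis itself as untested.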